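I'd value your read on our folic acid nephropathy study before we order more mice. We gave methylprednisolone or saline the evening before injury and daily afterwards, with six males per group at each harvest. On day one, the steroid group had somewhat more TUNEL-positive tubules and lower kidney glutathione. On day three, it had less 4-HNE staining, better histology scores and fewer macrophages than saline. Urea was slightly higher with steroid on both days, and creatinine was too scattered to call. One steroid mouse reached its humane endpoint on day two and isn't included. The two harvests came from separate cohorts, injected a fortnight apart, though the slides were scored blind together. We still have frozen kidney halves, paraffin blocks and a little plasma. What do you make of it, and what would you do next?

My best guess is that methylprednisolone slightly worsens early tubular injury and then dampens the inflammation that follows, but these data don't yet establish a reversal. Day is confounded with cohort, and folic acid injury varies between batches, which blind scoring can't fix. Losing what was probably the sickest steroid mouse also flatters day three.

Both phases could also arise in the tubules themselves. In cultured tubular cells, a glucocorticoid can favour ferroptosis early by lowering glutathione, then protect, apparently by storing iron in ferritin. Whether that happens over days in mice is uncertain.

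Urea doesn't settle it, since steroids raise it through protein catabolism. Nor have you shown ferroptosis, because TUNEL, glutathione and 4-HNE aren't specific to it.

I'd hold the order and work through the following.

1. Plot every animal, then repeat the day-three analysis with the missing mouse ranked worst. If the benefit disappears, treat it as fragile. Report that mouse either way, and compare the cohorts' weights and folic acid preparations.
2. Measure KIM-1 and NGAL in the frozen kidneys. Higher values with steroid on day one and lower values on day three would support two phases. Fewer macrophages with unchanged injury markers would favour simple immunosuppression. Compare ferritin heavy chain and glutathione on both days too. More ferritin and less 4-HNE despite low glutathione would fit iron sequestration, though ferritin alone doesn't show protection.
3. Use the plasma for creatinine by LC-MS or HPLC, or enzymatically if those aren't available. The Jaffe method is unreliable in mice.
4. Stain adjacent sections for cleaved caspase-3, 4-HNE and Ki-67. Early TUNEL-positive tubules with 4-HNE but little caspase-3 would fit ferroptosis, while Ki-67 gives a view of repair.
5. Run one cohort randomised to treatment and harvest day, using one folic acid preparation, uninjured controls with and without steroid, and a preset rule for early losses. Size it from your observed variance, expecting perhaps 10 to 12 per injured group. A day-one bleed from the day-three mice links early injury to later outcome in the same animal.

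If the stored tissue supports early harm, add an arm starting steroid at 24 hours, which tests whether you can keep the benefit without that cost. If it doesn't, a simpler day-three replication is the better use of mice.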